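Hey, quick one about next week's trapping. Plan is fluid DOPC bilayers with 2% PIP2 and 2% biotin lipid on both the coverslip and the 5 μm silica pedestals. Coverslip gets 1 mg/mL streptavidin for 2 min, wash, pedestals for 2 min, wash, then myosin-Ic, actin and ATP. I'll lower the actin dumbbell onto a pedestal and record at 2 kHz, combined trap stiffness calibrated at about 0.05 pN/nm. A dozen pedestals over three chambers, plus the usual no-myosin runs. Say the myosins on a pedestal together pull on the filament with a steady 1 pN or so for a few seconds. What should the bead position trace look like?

The traps act as a spring, so the mean displacement is force divided by stiffness. Your 0.05 pN/nm is already the combined value, so 1 pN moves the dumbbell about 20 nm along the filament axis. Assuming beads about 1 μm across, it responds in roughly half a millisecond, so the edges of the shift will mostly reflect how quickly the motors build and lose force.

The fluid bilayer does let the myosins slip backwards as they pull, which could matter for how much force they manage to produce. But you've specified a net 1 pN on the filament, and the traps must balance that however much the anchors slide. Slippage means that the force is sustained by continued cycling against membrane drag, so I wouldn't expect a resolvable staircase of individual steps.

Thermal motion at this stiffness is about 9 nm RMS, so the shift is only a little over two standard deviations for a single raw point. A few seconds at 2 kHz gives thousands of points, though, and a 50 ms running average should bring the thermal noise down to roughly 1 to 2 nm.

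You should see a noisy baseline move about 20 nm to one side, with both beads shifting in the same direction, stay on that plateau for a few seconds, and return when the pulling stops. The no-myosin traces should remain centred on zero.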